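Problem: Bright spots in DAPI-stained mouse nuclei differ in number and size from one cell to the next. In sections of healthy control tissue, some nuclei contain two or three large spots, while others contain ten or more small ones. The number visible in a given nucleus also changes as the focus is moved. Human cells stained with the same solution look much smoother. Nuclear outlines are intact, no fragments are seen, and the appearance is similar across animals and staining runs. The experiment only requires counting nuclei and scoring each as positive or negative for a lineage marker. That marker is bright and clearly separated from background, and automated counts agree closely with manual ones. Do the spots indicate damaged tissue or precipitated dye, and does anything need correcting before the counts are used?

No, the spots are normal, and nothing needs correcting. They are chromocentres, clusters of AT-rich pericentromeric satellite DNA that bind DAPI strongly.

- Their number and size vary with cell type and cell cycle stage, because chromosomes cluster to different degrees.
- They lie at different depths, so refocusing changes how many you see.
- Human nuclei look smoother because their satellite DNA forms much less prominent DAPI-bright blocks.

Precipitate would also appear outside nuclei, and dying cells would typically show shrunken or fragmented nuclei. Your agreement between automated and manual counts shows that the spots aren't causing nuclei to be split during segmentation, so use the counts as they are.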